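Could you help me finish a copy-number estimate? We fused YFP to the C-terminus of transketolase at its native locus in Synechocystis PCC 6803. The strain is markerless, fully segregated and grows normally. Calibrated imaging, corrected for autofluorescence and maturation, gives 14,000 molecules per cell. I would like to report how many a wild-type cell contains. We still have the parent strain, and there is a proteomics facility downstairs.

Your 14,000 describes the tagged strain. A fusion can be scarcer than the native protein even when its regulatory sequences are intact, and optical corrections cannot recover molecules that are absent. In Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, the working expectation is to lose about half. That figure rests on thin evidence, and your organism and tag differ, so measure your own ratio.

1. Grow the fusion strain and its parent side by side, with about four cultures each.
2. Submit whole-cell lysates for mass spectrometry, and quantify transketolase peptides shared by both forms.
3. Normalize to the bulk proteome. Binding partners make poor references because they can fall along with a tagged protein.
4. Calculate r as tagged abundance divided by wild-type abundance, and report 14,000/r with its uncertainty. If r were 0.5, the answer would be 28,000.
5. Run a western blot for free YFP, which would inflate your starting count.

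Finally, compare your estimate with any absolute measurement from untagged cells grown under similar conditions.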